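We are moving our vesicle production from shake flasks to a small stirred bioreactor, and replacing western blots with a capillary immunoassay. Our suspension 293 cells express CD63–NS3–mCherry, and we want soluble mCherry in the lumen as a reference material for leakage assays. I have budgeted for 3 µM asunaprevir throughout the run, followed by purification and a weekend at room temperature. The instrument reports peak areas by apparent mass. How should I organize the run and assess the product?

Run the bioreactor without asunaprevir, and cancel the weekend incubation. The drug would leave you with membrane-tethered mCherry, which cannot report leakage properly. Isolated vesicles show no appreciable further cleavage over as much as 72 hours at room temperature or 37°C, and a different vessel or detector gives no reason to expect otherwise. You do not need inhibition for loading, because cleavage appears slow enough for some intact fusion to reach budding vesicles.

1. Transfect and run the culture in serum-free medium at 37°C.
2. Keep two satellite flasks, one with the fusion plus 3 µM asunaprevir and one with unanchored mCherry. They identify the uncleaved peak and the passive background, which should be minimal.
3. At 48 hours, take the medium through differential centrifugation, iodixanol flotation and a PBS wash at 4°C. Measure immediately or bank at −80°C.
4. Run cell and vesicle lysates with an antibody against mCherry, within the assay's linear range. Expect the tagged free protein and a fusion roughly 60 kDa larger. Apparent masses can shift in capillaries, so assign the fusion using the inhibited sample.
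5. Divide the free peak area by the sum of the free and fusion areas. Also divide free area by particles loaded, because cleavage before sorting can make a poorly filled batch look good.
6. Confirm that proteinase K digests the free protein only when detergent is present. Include purified mCherry to verify digestion, since fluorescent proteins can be resistant.

If the yield is low, adjust the culture or substitute a DnaB mini-intein engineered for C-terminal cleavage. It will not mature after isolation either. Any later use in cells needs its own delivery test.

Support for this approach is limited to representative blots with Cre in one line. Verify it with a pilot run and an aliquot time course, particularly before trying reduced inhibitor or dialysis.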